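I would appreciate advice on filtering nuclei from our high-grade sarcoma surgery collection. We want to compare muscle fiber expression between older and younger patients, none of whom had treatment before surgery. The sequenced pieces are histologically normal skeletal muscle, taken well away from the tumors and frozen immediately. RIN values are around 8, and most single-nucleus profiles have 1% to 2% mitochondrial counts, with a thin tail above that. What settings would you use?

Standard settings suit these samples. Had you sequenced the sarcomas themselves, I would ask about necrosis. Cell death within a tumor can push genuine malignant profiles far beyond the ordinary mitochondrial threshold, which justifies a ceiling near 50% followed by checks in tissue sections. Your pieces are normal muscle from well outside the tumors, so that reasoning does not apply. Muscle is rich in mitochondria, and a little carryover during extraction readily explains your tail.

Begin by correcting ambient RNA, which matters because fibers release abundant transcripts when disrupted. Remove doublets, then try minimums of 500 UMIs and 300 genes, adjusting them after viewing each library. Work out 100 × mitochondrial UMIs / total UMIs for every nucleus and remove those over about 5%. As routine bookkeeping, note the number retained per patient.

After that, normalize, cluster and annotate the fiber types. Sum counts by patient within each type and compare the age groups, treating patients as the replicates. You do not need extra staining or spatial work to justify discarding the tail.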